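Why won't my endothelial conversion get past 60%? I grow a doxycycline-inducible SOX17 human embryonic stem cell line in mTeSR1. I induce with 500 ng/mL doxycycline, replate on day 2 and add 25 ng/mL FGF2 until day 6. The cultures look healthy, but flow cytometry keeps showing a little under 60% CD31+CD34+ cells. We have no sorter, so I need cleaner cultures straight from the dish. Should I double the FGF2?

Best answer: Change what the cells grow in before induction. Move them to albumin-free E8 for several passages, then induce exactly as you do now. Three passages is a sensible start, though no minimum is known. Maintenance in mTeSR1 can cost roughly 30 percentage points of purity, and doubling FGF2 is unlikely to recover that because its benefit levels off around 25 ng/mL. The evidence comes from one line and the cause is unknown, so keep some cells in mTeSR1, convert both cultures together and compare CD31/CD34 co-staining on the same day.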